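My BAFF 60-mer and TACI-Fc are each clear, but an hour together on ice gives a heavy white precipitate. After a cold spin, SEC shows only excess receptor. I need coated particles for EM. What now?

Keep the pellet and warm it. This complex precipitates on ice but redissolves at room temperature, so your cold spin removed it. Check by warming and rechilling an aliquot.

1. Mix about 2.5 TACI-Fc dimers per BAFF subunit, roughly 30 and 3 mg/ml respectively, in 20 mM HEPES pH 8.2, 130 mM NaCl. Acidic conditions dissociate the 60-mer. Other buffers, ratios or concentrations may behave differently.
2. After an hour on ice, spin cold and redissolve the pellet in the same buffer at room temperature. This removes much of the spare receptor.
3. Run Superdex 200 Increase, keeping column, buffer and fractions at room temperature. Collect the early peak and confirm both proteins on a gel.
4. Dilute to about 20 µg/ml and stain with 2% uranyl formate. SEC cannot exclude aggregates, so make a BAFF-only grid for comparison: bare particles are about 220 Å across, coated ones about 340 Å.

If warming fails, suspect cross-linking. Add dilute BAFF, around 10 to 20 µg/ml, to a tenfold or greater excess of receptor sites with rapid mixing, and make grids within minutes without concentrating.

Alternatively, use the monomeric TACI ectodomain or its second cysteine-rich domain, at two per BAFF subunit. If you cleave your fusion, remove Fc and uncut material with protein A followed by SEC. Monomer lacks avidity, so add some back after separating the complex on Superose 6, or skip SEC.

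You can also adsorb BAFF to glow-discharged carbon, wash, float the grid on 20 to 50 µg/ml TACI-Fc for a few minutes, then wash and stain. Immobilised particles cannot clump, though coating will be uneven.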